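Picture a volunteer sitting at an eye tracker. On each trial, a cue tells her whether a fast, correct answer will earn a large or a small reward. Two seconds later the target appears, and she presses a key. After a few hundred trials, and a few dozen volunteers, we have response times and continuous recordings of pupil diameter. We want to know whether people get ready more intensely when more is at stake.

Measure how fast the pupil is growing. For each person and reward level, regress diameter on time from about 700 milliseconds before the target to 300 after, then compare the slopes. Steeper suggests more preparation. Why not average size against a pre-cue baseline? People seem to mobilise effort at the last moment, and the pupil lags, so size can show nothing while slope differs clearly. That lag also explains why the window runs past onset. These timings are only a starting point, so shift them slightly and check that your effect keeps its direction.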